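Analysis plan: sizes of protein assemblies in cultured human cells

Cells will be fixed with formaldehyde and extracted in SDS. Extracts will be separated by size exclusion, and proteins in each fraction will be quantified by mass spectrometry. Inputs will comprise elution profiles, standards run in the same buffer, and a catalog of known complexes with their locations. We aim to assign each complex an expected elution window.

Windows will be assigned from assembled mass only after crosslinking is verified for the relevant compartment, because fixation adequate for cytosol can leave matrix-exposed mitochondrial complexes separable by SDS. For reference complexes in every compartment, we will divide each subunit's apparent mass by its monomer mass. Values near one throughout a complex will trigger a native separation, whose data will be used if the complex is intact there. Complex I and the 28S mitoribosome will provisionally receive monomer windows. Since evidence is limited, other matrix complexes will be flagged for individual checking.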